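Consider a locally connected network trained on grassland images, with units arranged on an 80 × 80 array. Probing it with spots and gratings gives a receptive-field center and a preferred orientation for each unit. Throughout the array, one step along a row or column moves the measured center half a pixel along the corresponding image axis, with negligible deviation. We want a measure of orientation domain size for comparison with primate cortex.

A unit at array position u supplies an orientation θ(u) and a center r(u). Domains on the array mean that orientations agree when |u − v| is small. Domains in visual space require agreement when |r(u) − r(v)| is small.

These conditions come apart if distant units share an image location, as they do in topographic ICA. Unrelated orientations then mix at each location, and clustering must be assessed using r.

In this network, however, the measurements give r(u) = u/2 + b, where b is a constant offset. Hence |r(u) − r(v)| = |u − v|/2, and both conditions select the same pairs. The usual array map is valid.

Because orientation repeats every 180°, the similarity of two units is cos 2[θ(u) − θ(v)]. Average this over all pairs separated by d array steps to obtain C(d). Domains make C positive at short distances, and its half-height distance measures their size. A subsequent positive peak estimates their repeat spacing. Compute both on the array, and compare their ratio with the same ratio in primate maps.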